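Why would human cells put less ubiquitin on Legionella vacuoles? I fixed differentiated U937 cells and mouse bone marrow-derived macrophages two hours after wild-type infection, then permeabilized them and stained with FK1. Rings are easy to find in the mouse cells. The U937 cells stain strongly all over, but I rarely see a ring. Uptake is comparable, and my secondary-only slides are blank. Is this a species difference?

You cannot tell yet. FK1 also binds polyubiquitin in the cytosol, and a bright surround can swallow a real ring. Blank secondary-only slides miss this because the glow comes from the primary antibody.

Ordinarily, both hosts can be scored intact, with roughly 55–80% of wild-type vacuoles positive. Experience with masking in U937 varies between labs, and the same claim for Drosophila Kc167 is unverified, so test your own cultures.

Repeat the intact-cell stain with wild-type bacteria and a translocation-defective dotA mutant in each host, using matched, unsaturated settings. If the two strains are clearly distinguishable, count as usual.

If the glow still hides wild-type rings, gently break both cell types in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide. Pellet the nuclei at low speed, spin the postnuclear supernatant onto coated coverslips, then fix and stain. Score at least 100 membrane-marker-positive vacuoles per replicate against a dotA threshold. Confirm that the mouse score holds steady and dotA stays negative. A gap that closes points to masking. Meanwhile, report that recruitment could not be reliably assessed in intact U937 cells.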